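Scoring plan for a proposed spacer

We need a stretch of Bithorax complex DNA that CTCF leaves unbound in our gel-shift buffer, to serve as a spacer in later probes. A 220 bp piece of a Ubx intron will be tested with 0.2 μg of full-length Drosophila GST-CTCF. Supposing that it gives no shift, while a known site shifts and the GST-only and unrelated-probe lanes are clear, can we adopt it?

The absence of a shift will be taken at face value. Such a result is inconclusive when it comes from the 11 zinc fingers alone, which pass over some Bithorax sites bound by the same mass of complete CTCF. This assay uses the complete protein, and the controls specified show that it is active and selective. No additional construct is therefore required. Given that outcome, we will classify the Ubx fragment as unbound in our assay conditions and adopt it as the spacer.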